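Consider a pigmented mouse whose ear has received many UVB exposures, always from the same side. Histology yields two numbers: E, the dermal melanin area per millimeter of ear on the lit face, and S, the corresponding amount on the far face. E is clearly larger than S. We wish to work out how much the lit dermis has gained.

Suppose both faces begin at B and the lit face gains x. If the far face stayed constant, E − S would equal x. Yet in C57BL/6J ears, the far dermis can become paler than normal while the total barely changes. Idealizing this gives

E = B + x and S = B − x.

Hence E − S = 2x, twice the real gain. Also, B = (E + S)/2, so writing R = E/S gives a true fold change of

E/B = 2R/(1 + R).

An apparent doubling is then a rise of only one third.

This formula cannot replace controls. Baselines may differ, exact conservation is unproven, and the pattern has only one laboratory's support. The starting values must therefore be measured in matched, sham-irradiated mice, processed alongside with identical thresholds.

Call their corresponding face means E0 and S0, counting each animal once. Using treated group means, estimate E/E0 for the local gain, S/S0 to check the far face, and (E + S)/(E0 + S0) for the net change. Attach confidence intervals, and infer an overall gain only if the last ratio shows a rise.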